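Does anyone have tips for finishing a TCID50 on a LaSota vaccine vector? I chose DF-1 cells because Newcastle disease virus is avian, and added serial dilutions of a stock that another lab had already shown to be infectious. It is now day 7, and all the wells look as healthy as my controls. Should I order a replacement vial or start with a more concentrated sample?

The telling detail is DF-1. Despite being chicken cells, they can show no discernible damage from LaSota, so your vial may be fine.

Switch to adherent Vero in serum-free, glutamine-supplemented VP-SFM. Don't settle for HEK293 because somebody's GFP virus worked there. Vaccine constructs can cause such faint rounding on that line that you undercount.

Put 15,000 Vero cells into each well in 100 µL. Next day, remove the medium and add 100 µL of virus in tenfold steps, eight wells per step, with TPCK-trypsin at 1 µg/mL in everything, including uninfected controls. Keep them at 37°C and look on day 4 and again on day 7. A positive well has clusters of rounded cells or a disrupted sheet that controls lack.

Then log10(TCID50/mL) equals x + S + 0.5. If your last completely positive row is 10^−6, x is 6, and S is 1 plus the positive fractions in all more dilute rows.

This ranking isn't broadly tested, so verify it with your own construct on triplicate plates of each line.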